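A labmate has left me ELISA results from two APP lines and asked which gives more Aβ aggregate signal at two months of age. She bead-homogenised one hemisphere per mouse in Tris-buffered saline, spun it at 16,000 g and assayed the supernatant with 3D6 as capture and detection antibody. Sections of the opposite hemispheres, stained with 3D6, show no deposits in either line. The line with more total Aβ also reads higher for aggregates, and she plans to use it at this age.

A 16,000 g supernatant can hold large aggregates, probably including diffuse plaque fragments released by homogenisation. That is how an aged line with loose deposits can outrank one with more Aβ, then fall behind at 100,000 g. These mice have no deposits, though, even with an antibody that detects diffuse ones well. There is no plaque reservoir to release, so I can read the comparison normally. I will correct for dilution and tissue weight, compare the lines across animals, and endorse her choice if the difference holds.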